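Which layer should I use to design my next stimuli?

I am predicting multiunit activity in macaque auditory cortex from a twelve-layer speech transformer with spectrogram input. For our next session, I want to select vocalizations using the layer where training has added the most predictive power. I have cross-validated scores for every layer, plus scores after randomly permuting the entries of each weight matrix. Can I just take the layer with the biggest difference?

Rank the layers against a newly initialized copy of the transformer before you select any sounds. Permuted trained weights can destroy information that the small default weights would let through. Your biggest difference could simply mark the depth at which the permuted model is most broken, and you would spend a recording session on that layer for the wrong reason.

1. Build the model from its configuration alone, so that it gets the default initialization. Make sure that no pretrained weights or normalization statistics come along. Keep the fixed audio preprocessing, and repeat for several seeds.

2. Score every layer with your existing regression, lags and folds. Then put the exact spectrogram that the transformer receives through that pipeline too.

3. Compare the first few new layers with that input score. They should be in the same neighborhood. If they are well below it, check for units that are stuck at their limits or never active, and resolve this before ranking anything.

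4. Fit a good spectrogram baseline, letting validation data choose among log-mel, a cochleagram and any other candidates. Uncompressed amplitudes alone set the bar too low. An untrained model with an inferior input can legitimately lose to this baseline.

5. For each layer, subtract the mean newly initialized score from the trained score. Choose your layer on validation data, and report its held-out gain next to the baseline. Gains with spectrogram input can be small, so treat layers as tied if their order changes from seed to seed.

6. Split your old differences using trained − permuted = (trained − new) + (new − permuted). Only the first bracket is improvement over an untrained model.

The two controls have had little direct comparison, and saturation is only a proposed explanation for the gap. Your transformer's normalization, its activation functions and your stimuli could all affect the size. If the second bracket is negligible at every layer, your original ranking stands.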